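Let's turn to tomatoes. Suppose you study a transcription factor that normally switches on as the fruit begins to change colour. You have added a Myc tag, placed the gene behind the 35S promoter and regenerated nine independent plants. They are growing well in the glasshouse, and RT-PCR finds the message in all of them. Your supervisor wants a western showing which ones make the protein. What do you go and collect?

Collect fruit that is just turning, even if you must wait. The 35S promoter supplies message almost everywhere, but leaves may destroy a factor that accumulates where its own gene is most active. That isn't guaranteed, so first run fruit beside leaf, with untransformed controls, and screen whichever works. Never bin a plant over an empty leaf lane. Instead, incubate its living leaf protoplasts with 50 µM MG132 or DMSO for up to four hours. An inhibitor-dependent band implicates the proteasome. Adding inhibitor as you grind comes too late.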